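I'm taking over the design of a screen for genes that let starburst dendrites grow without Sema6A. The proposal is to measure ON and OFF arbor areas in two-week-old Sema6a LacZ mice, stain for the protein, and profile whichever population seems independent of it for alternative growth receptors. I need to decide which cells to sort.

Test the premise in a verified germline deletion before sorting anything. The trap would steer me toward OFF cells because their arbors look fine, but removing the gene cuts their area almost in half. I'd be screening to explain an independence they don't have.

A blank antibody stain wouldn't reassure me either. OFF cells express Sema6A, as tagged protein and single-cell sequencing show, so I'll use one of those and image whole somata, dendrite side included. I'm rewriting the proposal around a requirement in both populations.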